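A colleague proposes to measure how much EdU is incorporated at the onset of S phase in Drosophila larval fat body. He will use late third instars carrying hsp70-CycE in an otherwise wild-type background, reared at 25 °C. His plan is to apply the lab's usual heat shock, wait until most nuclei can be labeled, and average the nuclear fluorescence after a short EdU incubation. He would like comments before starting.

Each fluorescence value comes from a nucleus that began replicating on its own schedule. The average represents onset only if those starts are close together. Waiting for the stragglers lets the leaders move on.

The usual 37 °C shock is therefore the part to revise. In salivary glands of late third instar hsp70-CycE; SuUR larvae grown at 18 °C, it disperses entry, and labeling is complete only after two to three hours or so. With 35 °C, it is complete in 90 minutes. Whether fat body, his background and warmer rearing share that benefit remains open, but 35 °C is the best first choice.

He should warm larvae nearing pupation for 30 minutes at 35 °C, allow recovery at room temperature, and sample 70 and 90 minutes afterward. Labeling can begin with 4 µM EdU for 7–10 minutes, followed directly by fixation. Unshocked siblings at the same stage will reveal background replication, and the labeling patterns will show whether induced nuclei are similarly early. I recommend running this pilot and setting the final sampling time from it.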